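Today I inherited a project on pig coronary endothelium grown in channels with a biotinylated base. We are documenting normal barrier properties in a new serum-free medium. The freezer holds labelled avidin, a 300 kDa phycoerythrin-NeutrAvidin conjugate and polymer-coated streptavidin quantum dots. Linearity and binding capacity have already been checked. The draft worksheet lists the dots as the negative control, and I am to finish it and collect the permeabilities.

What would make the dots a negative control? They would have to be confined to the junctions and too bulky to fit. Yet this kind of dot seems to cross the cells themselves, so its diameter cannot place it below the proteins. It could read about four times higher than avidin and over ten times higher than the big conjugate. I might then blame the medium for leaks that do not exist.

I'll relabel the dots as a separate test tracer and assess junctional selectivity from the protein pair.

For each, I'll use 0.1 µM in 1% albumin and collect rinsed images at two-minute intervals over twenty minutes. Permeability is the accumulation slope divided by that segment's luminal signal, multiplied by its volume-to-wall-area ratio.

I can't assume pig cells behave this way, so location matters. After a final 10 nM platelet-activating factor challenge, I'll look for proteins at borders and corners, and dots spread over cell bodies. The dot column stays marked "apparent" unless the signal survives removal of the cells.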